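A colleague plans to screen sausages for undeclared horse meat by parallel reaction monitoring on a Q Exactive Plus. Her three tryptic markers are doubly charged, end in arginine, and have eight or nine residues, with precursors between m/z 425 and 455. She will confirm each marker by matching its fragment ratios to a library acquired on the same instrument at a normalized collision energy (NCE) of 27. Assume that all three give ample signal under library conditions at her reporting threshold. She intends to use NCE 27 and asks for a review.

Accepting NCE 27 is the usual approach, and for peptides like these it has the flaw of sacrificing fragment signal. On a Q Exactive Plus, doubly charged peptides of 7-9 residues that end in arginine and fall near m/z 415-460 usually respond best to a direct collision energy of 10-12. That is about half the value conventionally calculated from NCE 27. If she needed more sensitivity, I would have her begin at the minimum of 10, climb in steps of 2 until the signal dropped, and keep each marker's best setting.

Her identifications, however, rest on agreement with a library recorded at NCE 27. Collision energy changes the proportions of the fragments as well as their total. A lower setting could therefore give a stronger spectrum that matches its reference less well. Since the markers are already easy to detect at the reporting threshold, extra intensity would do nothing for her decision about a sausage.

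I approve the plan as written. She should acquire the samples at NCE 27.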